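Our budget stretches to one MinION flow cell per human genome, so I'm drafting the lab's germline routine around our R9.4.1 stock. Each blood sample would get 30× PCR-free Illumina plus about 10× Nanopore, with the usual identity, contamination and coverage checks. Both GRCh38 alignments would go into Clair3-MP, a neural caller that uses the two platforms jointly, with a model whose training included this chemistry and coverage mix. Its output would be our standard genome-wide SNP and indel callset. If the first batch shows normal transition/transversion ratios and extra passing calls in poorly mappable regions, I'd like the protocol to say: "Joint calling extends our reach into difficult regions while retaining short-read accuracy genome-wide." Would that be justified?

The sentence requires that the extra calls in difficult regions be real, and that both SNPs and indels be called at least as accurately as with Illumina alone.

Sample mix-ups and inadequate depth are covered by the routine checks, and the model's training covers this chemistry and coverage. Long reads can also anchor where short reads map ambiguously, so some gain in reach is a reasonable expectation.

Retained accuracy, however, rests on the assumption that adding reads cannot hurt. A joint caller makes a new decision from both inputs, with no guarantee of preserving a correct Illumina call. R9.4.1 reads have systematic length errors in homopolymers and short repeats, and 10× supplies only about five reads per haplotype. Matched training may teach the network to discount those errors, but does not establish that it does so completely. Indel accuracy could therefore fall while SNP recovery improves.

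The proposed checks would miss this. The transition/transversion ratio contains no information about indels and is insensitive even for SNPs. Adding 40,000 random false calls to four million SNPs would only move it from 2.00 to about 1.97. Extra passing calls reflect the caller's confidence, and in poorly mappable regions they could include differences between mismapped paralogues. Both observations could thus appear in a callset that had become worse.

Separating these outcomes requires known genotypes, at the cost of one reference sample and one flow cell.

The sentence would not be justified by the first batch alone. Before adopting the joint callset, run a Genome in a Bottle sample excluded from the model's training through the exact routine. Compare joint and Illumina-only precision and recall, separately for SNPs and indels, genome-wide and within homopolymers and poorly mappable regions. Keep Illumina-only calls as the standard until that comparison shows where joint calling matches or improves on them.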